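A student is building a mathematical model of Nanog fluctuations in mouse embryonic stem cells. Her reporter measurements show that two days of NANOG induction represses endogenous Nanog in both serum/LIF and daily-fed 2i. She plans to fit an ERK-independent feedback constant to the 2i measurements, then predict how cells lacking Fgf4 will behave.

Measure repression in serum/LIF with 1 µM PD0325901 alone before fitting anything.

1. Why can't 2i represent zero ERK? Its CHIR99021 lets phospho-ERK rebound from about 8 hours after feeding, even without induction. PD0325901 alone sustains suppression.

2. What should she fit? She should use 1 − (induced/uninduced) from background-subtracted PD-only medians. Expect roughly zero, predicting lost feedback in Fgf4-null cells, where the 2i fit would wrongly retain it.

3. What needs checking? Results differ across laboratories, so she should confirm induction and blot phospho-ERK throughout both days.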